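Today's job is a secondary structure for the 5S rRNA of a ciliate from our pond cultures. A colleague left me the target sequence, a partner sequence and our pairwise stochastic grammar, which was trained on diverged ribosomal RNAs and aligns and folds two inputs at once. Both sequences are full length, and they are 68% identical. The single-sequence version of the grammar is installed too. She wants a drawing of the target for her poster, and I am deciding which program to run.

Is there any reason to avoid the pairwise run? There would be if the inputs were identical. A grammar trained this way can apparently mistake unchanged loops for evidence of pairing, adding false pairs without finding more true ones. But these sequences share 68% of their positions, comfortably within the useful range of about 55–80%, so conservation and covariation can both be informative. I will fold them together as usual, take the target's structure from the joint prediction, and draw it for the poster.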